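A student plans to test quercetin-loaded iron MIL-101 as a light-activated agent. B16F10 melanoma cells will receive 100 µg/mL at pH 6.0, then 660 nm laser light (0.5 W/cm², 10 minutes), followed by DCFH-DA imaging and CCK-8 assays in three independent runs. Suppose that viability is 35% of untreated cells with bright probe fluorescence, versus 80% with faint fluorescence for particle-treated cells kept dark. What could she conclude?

Illumination lowers viability from 80% to 35%, a further loss of about 56%, so the first question is whether the laser could do that without particles. The dose is substantial at 300 J/cm², and B16F10 cells can contain melanin, which absorbs red light. However, a monolayer absorbs only a small fraction of the beam and sheds heat readily into the medium. Warming of roughly a few degrees for ten minutes, with weak excitation of endogenous sensitisers at 660 nm, is unlikely to halve viability or produce bright probe fluorescence. Unusually dark cultures would deserve more caution.

Acidity and iron chemistry could also injure cells and oxidise the probe. The dark particle-treated cells share both exposures, however, and show only mild toxicity and faint fluorescence. Because DCFH-DA is added after irradiation, direct photo-oxidation of the probe by the treatment laser is also excluded.

She could reasonably conclude that 660 nm light markedly increases the toxicity of this formulation at pH 6.0, with accompanying oxidative stress, and light activation of the particles is the likeliest explanation. A laser-only well at the same pH would complete the comparison for reporting and should remain close to untreated viability. The result would not identify the oxidant, separate photochemical killing from particle heating, or show that quercetin contributes. Those further claims would need scavengers, temperature readings and unloaded MIL-101.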